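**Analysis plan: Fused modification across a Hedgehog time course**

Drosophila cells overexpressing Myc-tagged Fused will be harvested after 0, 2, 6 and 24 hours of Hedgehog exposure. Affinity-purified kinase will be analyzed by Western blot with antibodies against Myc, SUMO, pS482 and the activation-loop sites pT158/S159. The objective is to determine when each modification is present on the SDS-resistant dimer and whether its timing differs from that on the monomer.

The conventional analysis would quantify every antibody directly at the dimer position. For SUMO and pS482, this produces false negatives, because assembled Fused masks both epitopes. The error looks credible because the same band reacts for pT158/S159 and ordinary monomers react for SUMO and pS482.

We will therefore measure those two modifications on subunits recovered from the dimer. At each time point, the dimer will be excised according to size markers, electroeluted and concentrated, which excludes pre-existing monomers that would comigrate with the product. It will then be held in 2× SDS loading buffer at −18°C for six days, within the working range of 4 to 8. Extended heating will not be substituted, since it is not established that it separates the subunits and preserves their modifications.

Equal intact and treated aliquots will be blotted together. A pair will qualify for analysis only if Myc runs as dimer and monomer, respectively.

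Original monomers and dimer pT158/S159 will be quantified directly. The dimer's SUMO and pS482 curves will be plotted from released monomers, normalized to Myc.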